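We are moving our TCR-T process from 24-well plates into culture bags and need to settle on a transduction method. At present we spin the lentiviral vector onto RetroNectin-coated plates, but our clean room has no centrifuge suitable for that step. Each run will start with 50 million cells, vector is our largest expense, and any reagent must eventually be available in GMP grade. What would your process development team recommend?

I would drop the spin and transduce activated cells directly in the bag with a soluble enhancer. LentiBOOST is my first choice because it needs no coating and comes in GMP grade, though you should check licensing terms early. This assumes a VSV-G vector.

Activate with TransAct or CD3/CD28 beads for 24 to 48 hours, then transduce at 1 to 2 million cells/mL, or 25 to 50 mL per run. Start with LentiBOOST at 0.5 to 1 mg/mL. Lay a small gas-permeable bag flat, leave it overnight, then dilute with cytokine-containing medium. Recount before dosing, since numbers often dip after activation and you can save vector.

First compare MOIs of 0.5, 1, 2 and 5, with and without enhancer, against your plate process in two or three donors. Use small bags of the same material and liquid depth as production. Choose the lowest dose meeting your TCR expression and potency specifications, check expansion and copy number (commonly below five per transduced cell), and confirm at full scale. Flush the port after adding vector, because tubing can retain a costly fraction.

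Include an arm replacing the enhancer with methylcellulose, at a final viscosity of about 3 centipoise for 24 hours. Thickening is cheap and may save vector, possibly by prolonging receptor contact. It is preliminary for T cells and untested in bags, so confirm the gain, a GMP source and a workable washout before adopting it.

If efficiency falls short, coat compatible bags with GMP RetroNectin at about 20 µg/mL and add cells and vector together without spinning. Vectofusin-1 is another GMP option, better suited to BaEV, RD114 or GALV envelopes.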